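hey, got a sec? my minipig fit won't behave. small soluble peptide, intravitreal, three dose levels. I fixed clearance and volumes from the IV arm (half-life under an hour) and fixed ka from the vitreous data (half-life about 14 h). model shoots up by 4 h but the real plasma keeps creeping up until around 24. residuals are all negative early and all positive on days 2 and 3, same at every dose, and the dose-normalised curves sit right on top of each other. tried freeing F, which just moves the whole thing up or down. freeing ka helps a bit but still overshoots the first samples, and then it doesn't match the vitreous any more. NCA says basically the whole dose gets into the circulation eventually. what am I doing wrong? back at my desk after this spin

You're most likely just missing a transit step. Your ka describes peptide leaving the vitreous, but the model puts it straight into plasma, when getting through the rest of the eye can take about as long again. That explains the early overshoot and late undershoot. Superimposable curves argue against saturation, and F only changes the height.

Here's what I'd try, in order:

- Keep the IV parameters and vitreous rate (about 0.05 per hour) fixed, set F near 1, and add one compartment between vitreous and plasma. Estimate its rate, starting around 0.04 to 0.05 per hour, which puts the peak at roughly 20 to 24 h.
- If the first samples still overshoot, try two or three transit compartments sharing one rate, starting with a total mean transit time of 15 to 20 h.
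- If the rise fits but the tail stays underpredicted, add a parallel slow route for tissue retention, provided you have enough late samples.

Not every drug shows this delay, so check yours: subtract the IV mean residence time and the vitreous one (about 20 h) from the plasma value after intravitreal dosing. What's left estimates the missing transit time.

Fit all doses together with a shared transit rate and keep the simplest model that removes the residual pattern. If none does, deconvolve against the IV arm to see the input shape directly. I'd skip a plain lag time, which only shifts the same steep rise later.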